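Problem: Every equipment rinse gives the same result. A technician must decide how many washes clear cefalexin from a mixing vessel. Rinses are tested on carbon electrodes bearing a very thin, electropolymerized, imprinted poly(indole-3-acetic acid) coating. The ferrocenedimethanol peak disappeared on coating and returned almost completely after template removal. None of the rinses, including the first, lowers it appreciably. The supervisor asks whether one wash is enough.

Likely cause: The assay may be unable to see bound drug, so these readings cannot justify fewer washes. Near-complete recovery means the extracted coating scarcely impedes ferrocenedimethanol, leaving binding little influence over the current. The earlier blocking describes only the unextracted layer.

Remedy: Prepare new imprinted and non-imprinted electrodes, extracting for 30 minutes in stirred 0.1 M NaOH. Switch to 10 mM ferricyanide in pH 7.4 phosphate buffer. Its lower baseline on this anionic coating reflects the barrier that sensing requires. That baseline, I₀, should lie clearly between the coated and bare values. If it also recovers fully, suspect film damage.

Incubate in a stirred, probe-free standard for about 30 minutes, with identical water rinses before and after, then read I. Confirm that S = (I₀ − I)/I₀ exceeds the control response, since this probe choice has not been widely tested.

Calibrate both coatings against log concentration over 10–1000 nM and retest the rinses on fresh films. Set the wash count only after blanks pass and a spike at the cleaning limit is recovered.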